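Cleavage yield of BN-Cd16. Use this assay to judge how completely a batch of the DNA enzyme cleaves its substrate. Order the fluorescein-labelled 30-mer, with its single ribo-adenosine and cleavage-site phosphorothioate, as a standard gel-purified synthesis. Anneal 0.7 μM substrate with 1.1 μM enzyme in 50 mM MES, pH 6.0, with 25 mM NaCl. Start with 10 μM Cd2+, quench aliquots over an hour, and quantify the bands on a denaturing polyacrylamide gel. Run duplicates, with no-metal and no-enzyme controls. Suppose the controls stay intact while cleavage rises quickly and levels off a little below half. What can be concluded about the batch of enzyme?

A plateau below half might suggest that much of the enzyme is inactive, but that reading assumes every substrate molecule is cleavable. Replacing one nonbridging oxygen with sulfur makes the cleavage-site phosphorus chiral. Standard synthesis produces Rp and Sp diastereomers in roughly equal amounts, and gel purification does not separate them.

This matters because cadmium promotes cleavage by binding the sulfur within a folded, chiral active site. One isomer, expected to be Rp for this enzyme, presents sulfur in the productive position, while the other reacts much more slowly. A rate difference of a few tens of times is enough to give a fast phase followed by an apparent plateau within an hour, and such a preference is entirely reasonable for a thiophilic metal. The predicted ceiling is about half, lowered slightly by an uneven isomer ratio, desulfurised material or imperfect annealing. Both isomers remain intact in the no-metal and no-enzyme controls, so those controls cannot reveal it.

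A shortage of functional enzyme is the alternative. With 1.1 μM enzyme and 0.7 μM substrate, defective strands could trap substrate in inactive duplexes. However, roughly half would have to be defective to explain the plateau, and stereochemistry already predicts almost all of the shortfall. Little remains to attribute to a bad batch.

The batch is therefore active, and the result is consistent with nearly complete cleavage of the reactive isomer. It should not be reported as less than 50% active. For example, 45% total cleavage would correspond to roughly 90% of the usable substrate if the mixture is equal. For an exact yield, the isomers should be separated by reversed-phase HPLC and assayed individually, with the reactive one expected to approach completion. As a simpler check, recovered uncleaved substrate should remain largely resistant when annealed to fresh enzyme.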